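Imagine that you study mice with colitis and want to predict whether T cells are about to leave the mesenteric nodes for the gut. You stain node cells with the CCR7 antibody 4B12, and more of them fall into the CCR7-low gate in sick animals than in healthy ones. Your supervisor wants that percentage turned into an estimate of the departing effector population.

Fluorescence reports only the receptors an antibody can bind. When CCL19 sits on CCR7, 4B12 can bind poorly, so a cell receiving a strong signal to stay may land in your departure gate. Your prediction could be backwards.

So collect fresh cells, keep them cold, and run two aliquots per animal in both groups. Mock-wash one. Strip the other in ice-cold 0.2 M acetic acid plus 0.5 M NaCl. Neutralize straight away with excess cold buffered medium, wash twice, and give both the same stain, viability dye and fluorescence-minus-one controls.

How long in acid? Try 15–60 seconds on control cells loaded with CCL19 on ice. You want the earliest recovery that leaves viability, lineage markers and unloaded cells' staining intact. That also checks whether masking happens in your hands, which matters because reports conflict.

Now compare like subsets. If colitic cells brighten to match stripped healthy cells, your supposed emigrants probably had occupied receptors. If healthy cells fade, suspect the acid. A surviving gap warrants permeabilized staining and mRNA measurement. And before claiming either departure or retention, count cells in node and gut, or measure egress.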